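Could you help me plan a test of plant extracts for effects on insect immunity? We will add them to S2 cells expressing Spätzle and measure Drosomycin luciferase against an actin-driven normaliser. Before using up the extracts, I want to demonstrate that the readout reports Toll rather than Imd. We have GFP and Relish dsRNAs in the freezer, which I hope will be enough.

Make MyD88 and Imd dsRNAs too. Relish cannot separate the pathways here, because this Spätzle response needs it alongside Dorsal even without upstream Imd signalling. Cotransfect each dsRNA with your constructs and compare normalised readings with induced and uninduced GFP controls at about 48 hours. Accept the readout as Toll if silencing MyD88 largely abolishes induction and silencing Imd spares it, provided the Imd dsRNA blocks bacterial induction of Attacin A. The Relish requirement is not seen consistently across labs, so include that knockdown to learn how your cells behave.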